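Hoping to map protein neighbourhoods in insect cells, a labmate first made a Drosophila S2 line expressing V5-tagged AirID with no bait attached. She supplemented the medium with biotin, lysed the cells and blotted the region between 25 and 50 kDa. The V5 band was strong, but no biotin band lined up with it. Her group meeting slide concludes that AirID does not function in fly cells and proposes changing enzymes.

The conclusion does not follow, because she looked for a band that active AirID is not expected to produce. Self-labelling is a useful check for BioID and TurboID, but unfused AirID can biotinylate other proteins while remaining undetectably labelled itself. The evidence for this is limited and comes from wheat germ and bacterial preparations, so she should check her own material directly.

She should capture the enzyme on anti-V5 beads and add biotin, ATP and a purified, unbiotinylated AviTag protein that resolves from both AirID and the antibody chains. Beads incubated with parental cell lysate provide the no-enzyme control. Biotin on the substrate above that control shows that fly cells make a functional ligase.

To establish proximity labelling inside the cells, she should then express an AirID–bait fusion with a known partner and score the partner's band against a non-interacting protein. The fusion may also acquire biotin. Her present line is worth keeping as the background control, since free AirID can label other cellular proteins at 50 µM biotin.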